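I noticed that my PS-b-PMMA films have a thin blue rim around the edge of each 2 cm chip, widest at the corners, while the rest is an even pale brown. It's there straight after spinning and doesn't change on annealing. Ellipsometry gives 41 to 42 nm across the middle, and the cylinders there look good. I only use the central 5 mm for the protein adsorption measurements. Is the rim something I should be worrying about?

No, that's an ordinary edge bead, and it won't affect measurements in the central 5 mm. Surface tension holds extra solution at the edge of the chip during spinning, so the film dries thicker there, and airflow over a square chip exaggerates this at the corners. On silicon, pale brown fits your 41 to 42 nm, while blue suggests roughly 100 nm or a little more. It survives annealing because the polymer can't flow far enough to level it.

Your uniform thickness and good cylinders are the checks that matter, so keep the recipe as it is. The rim would only count if you measured adsorption over the whole chip, such as by solution depletion, or seated a flow cell seal on it. In that case, wipe it off before annealing with a swab barely dampened with toluene.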